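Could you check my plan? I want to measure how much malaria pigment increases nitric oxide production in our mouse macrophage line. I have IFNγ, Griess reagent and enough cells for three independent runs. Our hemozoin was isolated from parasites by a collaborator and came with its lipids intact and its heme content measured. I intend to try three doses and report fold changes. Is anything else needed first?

You can go ahead. Extra work is needed when synthetic hemozoin stands in for natural pigment, because hurried synthesis yields nanocrystals that stimulate more per unit mass than parasite-sized ones, and either may differ from the real thing. Your crystals were made by parasites, so there is no substitute to validate.

Test each dose with and without 100 U/ml IFNγ, including untreated and IFNγ-only wells. Read nitrite at 24 hours, and divide the value for pigment plus IFNγ by that for IFNγ alone. Report those ratios against heme dose.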